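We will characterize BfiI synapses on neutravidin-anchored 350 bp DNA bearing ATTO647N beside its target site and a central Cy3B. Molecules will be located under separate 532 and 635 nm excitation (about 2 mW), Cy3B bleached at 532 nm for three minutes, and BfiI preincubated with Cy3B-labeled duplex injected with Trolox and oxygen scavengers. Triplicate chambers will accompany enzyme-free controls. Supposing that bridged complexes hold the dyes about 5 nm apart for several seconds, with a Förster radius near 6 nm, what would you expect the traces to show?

Your signal is red emission under green excitation, which requires a fresh Cy3B to arrive close to a surviving ATTO647N. At 5 nm with a 6 nm Förster radius, the efficiency is 1/(1 + (5/6)^6), or about 0.75.

The obvious way to lose that signal is to bleach the acceptor along with the original Cy3B. However, ATTO647N is very photostable and absorbs at 532 nm at only a few percent of its peak, so three minutes is roughly equivalent to several seconds of comparable red illumination. Transfer from the central Cy3B would matter only if it lay within about 25 to 30 bp, and would stop once that donor bleached. Most acceptors would have to die to spoil the experiment, and a minority is much more likely. Those losses would reduce the usable molecules without shifting the efficiency of the rest, and a brief 635 nm image afterwards will identify them.

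Could something imitate a synapse? Duplex stuck to the surface, or an original Cy3B recovering from a dark state, would give mainly green emission with a little red leakage. Direct acceptor excitation gives a weak, steady background. Without bridging, that is all you would see, and your enzyme-free chambers should look much like it.

I would expect a near-dark baseline interrupted by abrupt bursts lasting several seconds at the mapped DNA positions, with acceptor about three times as bright as donor after correction, giving a FRET peak near 0.75. Both channels should rise together on arrival and fall together on departure or donor bleaching, because the donor comes and goes with the duplex. Occasionally red will drop while green rises as an acceptor blinks or bleaches. High-FRET bursts should be essentially absent without enzyme.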